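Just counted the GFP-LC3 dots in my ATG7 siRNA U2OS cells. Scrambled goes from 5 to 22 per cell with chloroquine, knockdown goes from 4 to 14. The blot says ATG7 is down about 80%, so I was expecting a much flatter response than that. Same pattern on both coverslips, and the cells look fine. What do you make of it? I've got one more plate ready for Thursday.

That looks like a real but partial block, which is common with ATG7 siRNA. ATG7 is an enzyme, and the remaining 20% can support plenty of LC3 lipidation. Your controls gain 17 dots and the knockdown gains 10, a reduction of about 40%. Two coverslips from one transfection still count as one experiment, so treat that figure as provisional.

The next possibility is uneven transfection, with a minority of cells retaining ATG7 and responding normally. Plot the counts per cell from your existing images. Two populations would suggest patchy delivery, while a general downward shift would favour residual enzyme. Chloroquine can also drive LC3 onto single-membrane endolysosomes, so some dots may not be autophagosomes, although that also requires ATG7. Look for rings around swollen vacuoles.

On Thursday, I'd treat scrambled and knockdown cells with vehicle or 100 nM bafilomycin A1 for two hours, in both full medium and EBSS. Bafilomycin avoids that single-membrane lipidation, and starvation raises demand, which should make limited ATG7 more obvious. If wells are short, prioritise the EBSS set. Aim for at least 50 cells per condition with similar, modest GFP levels, since very bright cells can form aggregates. Lyse matching wells for ATG7, endogenous LC3-II and p62, and probe for the ATG12-ATG5 conjugate if you can. Plenty of remaining conjugate would help explain the response.

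If the timing allows, harvest 72 to 96 hours after transfection, with a second siRNA dose at around 48 hours, and confirm the result later with an independent siRNA. For a nearly flat response, an ATG7 knockout is the better tool. A quicker control for Thursday is a VPS34 inhibitor such as 1 µM SAR405, added with the bafilomycin, which should show how low the counts can go.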